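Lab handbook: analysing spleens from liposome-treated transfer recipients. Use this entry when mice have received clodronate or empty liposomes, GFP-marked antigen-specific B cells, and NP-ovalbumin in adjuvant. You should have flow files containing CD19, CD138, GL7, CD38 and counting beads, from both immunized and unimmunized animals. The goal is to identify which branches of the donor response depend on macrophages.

1. Plot total lymphocytes and B cells first, keeping CD19-low, CD138-positive plasmablasts. Clodronate can leave far fewer B cells even twelve days later, and subset counts alone can disguise this as failed priming.

2. **If the pool shrank, compare 100 × donor subset events ÷ B cell events within each spleen.** This removes the shared loss, which you should report separately. Use GFP-negative B cells when donors are plentiful, because their expansion distorts the denominator.

3. Check unimmunized mice, because the supporting evidence is thin and differs among labs. Keep the ratio if donor frequencies agree between treatments. Use counts if donor numbers agree despite host loss, since the ratio would inflate the treated response. If neither agrees, divide counts by the corresponding mean unimmunized donor count.

4. Calculate each subset's percentage of GFP-positive cells. A selective defect should lower this too, while uniform loss should not.

5. Test log values with experiment as a block, showing every mouse. This compares fold changes while allowing for variation between runs.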